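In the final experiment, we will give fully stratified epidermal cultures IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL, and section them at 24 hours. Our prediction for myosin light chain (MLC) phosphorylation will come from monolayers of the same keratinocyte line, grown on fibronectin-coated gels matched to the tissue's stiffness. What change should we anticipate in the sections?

Review. The forecast rests on matching one physical property between systems with different architectures. Such a match may count for little if the signal resides on different structures, which a stimulus can affect in opposite ways.

The gel-grown cells work against matrix adhesions that grow with inflammation, while suprabasal cells rely on junctions that deteriorate. Whether this is the cause remains unsettled, but the gels will predict a rise, and a correct tissue result would then look like an error.

Anticipate lower phospho-MLC in the sections, although the evidence is largely staining in one line. Both phospho-Ser19 and phospho-Thr18/Ser19 signals should weaken, with the latter's cell outlines fragmenting. Quantify each layer against untreated tissue, and take the effect size from pilot epidermal cultures. Expect junction disruption and nuclear YAP in both models, and count neither as evidence of more myosin phosphorylation.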